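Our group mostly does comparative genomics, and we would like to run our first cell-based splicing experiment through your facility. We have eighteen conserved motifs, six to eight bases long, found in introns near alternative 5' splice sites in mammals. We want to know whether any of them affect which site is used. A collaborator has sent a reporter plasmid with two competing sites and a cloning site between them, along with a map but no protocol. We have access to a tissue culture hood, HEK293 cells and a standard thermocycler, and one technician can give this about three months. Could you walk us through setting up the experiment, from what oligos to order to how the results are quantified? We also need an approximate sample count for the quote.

Budget for about 150 RT-PCR samples: 44 constructs in triplicate, plus pilot and no-RT controls. Three months is feasible.

1. Order complementary oligos with overhangs matching the cloning site for each motif and a point mutant, avoiding new splice sites. Add empty vector, six unrelated, length-matched neutral inserts and a known regulator. Screen neutrals and mutants, including junctions, for exonic and conserved intronic motifs. Even published controls can suppress the proximal site, hiding real effects.
2. Phosphorylate, anneal, ligate and sequence verify.
3. Pilot the controls, confirming that both sites are used and checking for outlying neutrals, which screening can miss.
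4. Transfect 250 ng per well in 24-well plates on three separate days.
5. Extract RNA after 24 to 48 hours, treat with DNase and reverse transcribe.
6. Amplify for about 25 cycles with flanking exon primers, one fluorescently labeled.
7. Submit for capillary electrophoresis. Divide distal peak area by both peaks' total, and compare each motif with its mutant and the neutrals' average and spread, correcting for multiple testing.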